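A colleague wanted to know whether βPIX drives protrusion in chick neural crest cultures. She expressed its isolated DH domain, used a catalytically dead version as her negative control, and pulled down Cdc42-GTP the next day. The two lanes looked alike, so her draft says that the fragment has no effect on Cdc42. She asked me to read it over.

Add a tag-only control, and compare both fragments with it as pulled-down over total Cdc42, at matched expression. Myosin II binds and inhibits Dbl-family GEFs through their DH domains, so even a dead fragment can raise Cdc42-GTP, apparently by displacing endogenous GEFs from myosin. Her matching lanes could therefore both be elevated. To test displacement, she should immunoprecipitate endogenous βPIX with an antibody binding outside the DH domain and look for less myosin IIB per unit of βPIX. Findings differ between labs, so she needs to check this in her own cultures.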